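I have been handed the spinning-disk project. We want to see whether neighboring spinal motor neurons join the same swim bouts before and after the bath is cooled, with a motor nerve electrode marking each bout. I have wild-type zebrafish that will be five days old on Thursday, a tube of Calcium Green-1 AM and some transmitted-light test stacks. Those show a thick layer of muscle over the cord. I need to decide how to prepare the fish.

My instinct is to clear that muscle, but its motor axons probably carry the dye inward. Digging could sever them and expose interneurons to dye, which confocal sectioning would not fix. I will anesthetize, peel only the midbody skin on both sides, and bathe the intact muscle in 50 µg/mL dye in Ringer's for a full hour in darkness before washing. Less time may leave somata dim. Most local motor neurons should load, with few sensory cells. That expectation rests on limited evidence with Rhod-2, so I will check it using that dye in borrowed fish with GFP motor neurons.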